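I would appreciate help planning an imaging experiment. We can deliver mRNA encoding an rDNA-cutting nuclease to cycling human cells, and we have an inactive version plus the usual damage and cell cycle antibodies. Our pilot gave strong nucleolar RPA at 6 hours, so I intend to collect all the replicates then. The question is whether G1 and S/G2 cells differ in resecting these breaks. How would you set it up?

The most important change is to fix earlier. Nucleolar RPA is largely an S/G2 feature during the first 2 hours, but G1 cells begin to accumulate it near 4 hours. Collecting everything at 6 could erase the difference you want to measure, however well the replicates agree.

1. **Collect a series.** Fix at 0, 1, 2, 4 and 6 hours after mRNA addition. Should resources allow only one sample, make it 2 hours. Most nucleoli have capped by then.

2. **Establish that both groups are cut.** Separate S/G2 from mostly G1 cells using Cyclin A. Compare their early γH2AX and, ideally, nuclease staining, because missing RPA could otherwise reflect missing breaks.

3. **Choose the primary comparison.** Expect it to fall at 1–2 hours. In your line, use the first time with clear damage in both groups and above-background RPA in S/G2.

4. **Score the whole nucleolus.** Include interior and edge foci, as RPA may arrive before caps form. A cap by itself is no proof of resection.

5. **Quantify.** Set the threshold with your inactive enzyme. For every time and group, divide the number of damaged cells with RPA by the number of damaged cells, and draw both curves.

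6. **Validate the readout.** Depleting CtIP or inhibiting MRE11 should weaken it, and RPA2 Ser4/Ser8 phosphorylation should accompany it.

7. **Report early and late results separately.** An early gap that later closes means prompt resection is stage dependent, with G1 resection developing after sustained nuclease exposure.

The nuclease may produce persistent breaks by recutting repaired sites, but this has not been tested directly, and your curves cannot exclude G1 simply resecting slowly. Evidence for these timings is narrow, and late G1 signal may be stronger in untransformed cells, so let your own series define the window. Establish it afresh for other loci or for irradiation.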